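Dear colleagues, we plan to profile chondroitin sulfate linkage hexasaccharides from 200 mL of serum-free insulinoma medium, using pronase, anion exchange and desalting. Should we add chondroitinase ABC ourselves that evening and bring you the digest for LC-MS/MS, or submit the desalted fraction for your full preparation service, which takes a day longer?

Thank you for asking. Bovine proteoglycans are the customary concern, but your medium contains no serum.

The quicker route, however, treats an enriched sample as a pure one. Enrichment also concentrates unwanted material, which can suppress the next reaction. Even column-purified DNA from sheep nasal swabs can inhibit PCR so badly that dilution reveals more infected animals.

Your column will gather nucleic acids along with the sugar chains, and desalting will retain both. The resulting digest could yield few hexasaccharides, making linkage regions seem scarcer than they are.

Please choose the full service, because it includes a nuclease. Nucleic acids inhibit chondroitinase ABC, and a whole night's incubation can still leave chiefly octasaccharides. We apply benzonase for two hours at 37 °C with magnesium present, heat-inactivate it, and wash out the fragments by ultrafiltration before adding the lyase. If you must take the quicker route, have us search longer remnants as well, particularly those 379.1115 Da heavier, or 459.0683 Da with an extra sulfate.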